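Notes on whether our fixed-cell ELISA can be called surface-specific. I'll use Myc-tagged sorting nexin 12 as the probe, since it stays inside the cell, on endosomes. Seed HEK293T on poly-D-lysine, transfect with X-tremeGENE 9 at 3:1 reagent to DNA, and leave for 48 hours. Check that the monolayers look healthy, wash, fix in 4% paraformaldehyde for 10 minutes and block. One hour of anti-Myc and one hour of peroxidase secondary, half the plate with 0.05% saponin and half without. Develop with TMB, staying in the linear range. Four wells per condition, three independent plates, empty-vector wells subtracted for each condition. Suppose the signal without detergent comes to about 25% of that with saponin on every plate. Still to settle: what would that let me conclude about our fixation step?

Your probe faces the cytosol, and empty-vector subtraction removes ordinary background, so the detergent-free signal means antibody is reaching normally hidden protein. Could the transfection reagent have let it in? Membrane disturbance from lipid complexes occurs mainly in the first hours, and survivable lesions reseal in seconds to minutes. Passing a 150 kDa antibody two days later would require persistent large holes. Healthy, washed monolayers might retain roughly a few percent dead cells, well short of the quarter of expressing cells needed on a proportional reading.

The saponin reference could also be compressed, since linear TMB development doesn't guarantee antibody excess. As a rough estimate, 50,000 cells with a million tags each contain 0.08 pmol, against 0.3 pmol of antibody in 50 µl at 1 µg/ml. Depletion or incomplete access could inflate the ratio somewhat, but turning 3% leakage into 25% needs about eightfold compression, which is unlikely at those amounts. Formaldehyde, meanwhile, acts on every cell, and can damage membranes while stopping their repair.

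I would conclude that your fixation procedure most likely permeabilises the cells partially, and that the assay cannot be called surface-specific as it stands. The 25% measures accessibility relative to saponin for this probe, so it is neither a count of leaky cells nor a correction factor for other proteins. To confirm the responsible step, apply anti-Myc to live cells at 4 °C, wash, then fix. The signal should fall close to background, and that would also be your better protocol for surface measurements.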